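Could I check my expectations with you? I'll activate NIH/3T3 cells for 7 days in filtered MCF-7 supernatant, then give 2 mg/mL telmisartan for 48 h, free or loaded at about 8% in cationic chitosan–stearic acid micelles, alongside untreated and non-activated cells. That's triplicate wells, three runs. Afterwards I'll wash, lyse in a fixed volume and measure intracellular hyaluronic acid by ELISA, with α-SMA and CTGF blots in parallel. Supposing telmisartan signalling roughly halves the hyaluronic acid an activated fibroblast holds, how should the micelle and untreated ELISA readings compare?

Signalling alone would give about half, but let me check the dose. Telmisartan at 2 mg/mL is about 3.9 mM, far above the tens of micromolar typically used on cells. At 8% loading, you're also adding roughly 23 mg/mL of cationic, membrane-disrupting carrier. Over 48 h, that should kill or detach most fibroblasts. Washing removes them, and fixed-volume lysis turns cell loss into apparent hyaluronic acid loss. You'd need a much lower dose, viability measurements, empty micelles and normalisation to cell number to see the signalling effect.

As planned, I'd expect the micelle reading to be far below half of untreated, possibly near background, mainly because few cells remain.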